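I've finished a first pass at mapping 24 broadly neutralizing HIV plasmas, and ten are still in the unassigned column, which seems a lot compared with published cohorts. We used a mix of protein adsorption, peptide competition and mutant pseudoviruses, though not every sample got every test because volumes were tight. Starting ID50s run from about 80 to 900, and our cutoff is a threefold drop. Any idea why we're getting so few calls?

My best bet is that patchy testing and low titers are inflating your unassigned column. Ten of 24 is not extraordinary, though, since some plasmas resist even complete mapping, and weaker ones are harder to call.

First, list the ten by starting ID50 and tests completed. Any that missed a major epitope should be labeled incompletely tested. A threefold drop from 80 lands at about 27, so with a 1:20 starting dilution you have little room, and dilution during adsorption may remove it entirely. Retest those against viruses they neutralize at 200 or more, or use concentrated IgG.

For potent, fully tested samples, mixed specificities are likeliest, because removing one of two equal activities gives only a twofold drop. Look for reproducible partial shifts across viruses, then try double mutants or adsorption followed by mutant testing. Keep your cutoff, but add a "probable" category for twofold shifts supported by two methods.

The other possibility is reagent coverage. Monomeric gp120 misses most apex and interface antibodies, and single mutants can be strain dependent, so check that reference antibodies give the expected shifts. It can also leave N332-dependent plasma activity behind, so weak depletion doesn't exclude that site. This may not apply in every cohort, so check whether any of your ten skipped N332 mutants on those grounds, and test them directly.

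I'd spend the remaining plasma on N160 and N332 knockouts in two sensitive backgrounds, with wild type on the same plate. As volume allows, add more backgrounds and a double knockout such as N332 plus N301, since neighboring glycans can compensate. Running your existing panel titers through neutralization fingerprinting first costs no sample and can suggest which to prioritize.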